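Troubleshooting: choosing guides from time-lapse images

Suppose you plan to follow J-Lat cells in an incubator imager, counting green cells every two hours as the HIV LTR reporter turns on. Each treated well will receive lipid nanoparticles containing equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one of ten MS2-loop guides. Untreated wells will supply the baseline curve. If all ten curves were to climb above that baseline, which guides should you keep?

Problem: Those curves cannot tell you yet. Too much MPH can turn on the J-Lat reporter with no targeting guide present, so even a useless guide could produce a rising curve. Untreated wells contain no MPH and cannot reveal this, however often you image them. The size of this background is unsettled, so you need to measure it on your own plate.

Setup: Formulate the new mixes with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. Include a scrambled guide with MS2 loops, using the same formulation, dose and imaging schedule. Keep the untreated wells too.

If the scrambled curve climbs: Try less MPH first, because diluting the whole preparation leaves its proportions unchanged. Package the RNAs separately, step down MPH alone, and image targeting and scrambled wells at each step. Co-encapsulate at a ratio that preserves the targeted response with little background, then titrate the dose. If background remains, examine the RNA dose, particles and scrambled sequence.

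Selection: Keep the guides whose green fraction runs clearly above the scrambled curve at matching times.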